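Whenever we copy or capture a mixture of sequences, some come through better than others, and they do so every time. Think of assembling a bacterial genome from short, unpaired reads. Unique stretches survive, but repeated clusters of transfer RNA genes fall out whole. Sequence five times as much, and they are still missing.

Or think of staining two malaria species in a tissue section, each with its own probe. One probe misses some of its targets, perhaps because folded RNA keeps it out. Express the counts as percentages and the loss disappears from view, while the other species grows on paper. Keep those two in mind as we turn to a practical job.

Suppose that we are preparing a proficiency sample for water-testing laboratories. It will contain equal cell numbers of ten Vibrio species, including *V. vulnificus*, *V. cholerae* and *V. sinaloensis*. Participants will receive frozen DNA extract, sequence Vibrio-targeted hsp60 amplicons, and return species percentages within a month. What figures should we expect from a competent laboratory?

You may want to say ten percent each. But we have ten different sequences facing one recovery process. A poorly amplified species resembles those lost gene clusters, and a readily amplified one resembles the well-stained parasite. The resemblance is one of pattern, so it cannot tell us who wins.

That you have to learn: expect *V. vulnificus* and *V. cholerae* to approach a quarter of the reads apiece. An answer key demanding ten percent would fail careful workers. Both species have hsp60 on each of their two chromosomes, which may be part of the reason, and primer affinity may be another.

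The evidence is narrow, so have each laboratory establish its own efficiencies from this even sample, dividing every read share by 0.1. Then send uneven mixtures, extracted identically. Ask them to divide those read shares by their efficiencies and rescale to 100%, and score the corrected figures against your cell counts.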